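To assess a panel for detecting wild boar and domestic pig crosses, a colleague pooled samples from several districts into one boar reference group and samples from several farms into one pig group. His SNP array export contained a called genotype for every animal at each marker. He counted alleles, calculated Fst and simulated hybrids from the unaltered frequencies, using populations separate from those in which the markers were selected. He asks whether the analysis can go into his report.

Yes, it can. Divergence and predicted power can be inflated when DNA is physically mixed and frequencies are inferred from array intensities, which adds error and may hide rare alleles. That situation calls for moving frequencies off 0 and 1 and nudging the populations together. His export has genotypes for every animal, so his pooling was only a grouping of records, and such an adjustment would needlessly understate power. The separate populations already address marker selection bias. He should report the results as calculated, with ordinary sampling uncertainty.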